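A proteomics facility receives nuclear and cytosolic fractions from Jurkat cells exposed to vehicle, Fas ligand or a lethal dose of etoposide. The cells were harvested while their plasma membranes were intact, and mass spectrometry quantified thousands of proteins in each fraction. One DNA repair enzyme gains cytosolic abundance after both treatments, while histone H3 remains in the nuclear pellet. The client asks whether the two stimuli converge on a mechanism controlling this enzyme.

Begin with the ways a nuclear molecule enters the cytosolic tube. It may be selectively relocated, escape nonspecifically in the dying cell, or wash out during preparation. The spectrometer counts all three identically.

Scale cytosolic and nuclear amounts, C and N, to equal cell numbers and define f = C/(C+N). For treatment t, the change from vehicle is approximately

Δf(enzyme, t) = selective(t) + general(t).

One measurement cannot determine two unknowns. Histone H3 does not supply the second measurement, since chromatin holds it in place even when soluble proteins escape. A soluble nuclear paralog of similar size, provided it lacks the regulation in question, gives

Δf(paralog, t) ≈ general(t).

Because the general term depends on t, extract the paralog's values for both Fas ligand and etoposide, using peptides unique to each protein. Judge shifts against variation among vehicle replicates. An enzyme-only shift supports selectivity for that stimulus, whereas a joint shift is not enzyme-specific and cannot establish shared regulation.

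Paralogs need not escape equally, so avoid treating their difference as an exact regulated amount. Image both proteins under each stimulus to check that movement preceded extraction.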